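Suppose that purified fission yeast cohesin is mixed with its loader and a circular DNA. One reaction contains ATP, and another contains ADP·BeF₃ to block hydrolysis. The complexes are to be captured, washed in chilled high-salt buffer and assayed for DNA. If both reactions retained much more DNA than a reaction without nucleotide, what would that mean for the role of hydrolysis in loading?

**1. What would a quick reading get wrong?**

It would call hydrolysis dispensable. ADP·BeF₃ produces a gripping intermediate that encircles DNA and survives cold salt washes without completing loading.

**2. How can you tell the states apart?**

Incubate washed samples from both reactions in high salt at 32°C for 60 minutes, keeping matched portions on ice. Warming removes the intermediate, while ATP-loaded cohesin stays bound.

**3. When could you claim stable loading without hydrolysis?**

Make that claim only if the blocked sample, like the ATP control, keeps its DNA through the warm hour.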